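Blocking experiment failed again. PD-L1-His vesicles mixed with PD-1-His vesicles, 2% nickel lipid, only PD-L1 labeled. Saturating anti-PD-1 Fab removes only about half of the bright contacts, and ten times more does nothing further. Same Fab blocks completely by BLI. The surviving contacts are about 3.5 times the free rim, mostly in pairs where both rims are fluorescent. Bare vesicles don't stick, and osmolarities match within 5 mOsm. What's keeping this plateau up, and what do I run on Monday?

My best bet is that your Fab works and the survivors are PD-L1 vesicles stuck to each other. Labeled PD-L1 on nickel vesicles can bind itself and gather at contacts without PD-1, which an anti-PD-1 Fab can't block. With only PD-L1 labeled, a true PD-1/PD-L1 pair should have one dark rim. Two labeled membranes also give twice the rim signal by overlap, so your 3.5 is about 1.75-fold enrichment, which fits self-binding.

Membranes probably let weak interactions cooperate by concentrating and aligning the protein. It isn't settled whether this is native to PD-L1 or comes from the dye, refolding or aggregates, which could also bridge nickel lipids on both membranes. Alternatively, PD-L1 may be migrating onto the PD-1 vesicles. That would explain two bright rims, though Fab resistance would still require self-binding or bridging.

On Monday, I'd run these in order:

1. Image PD-L1 vesicles alone, with and without Fab, at the same loading and total vesicle density. If the same 3.5-fold contacts appear, you have reproduced the plateau without PD-1. Measure this baseline for each preparation.
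2. Repeat the block with a spectrally distinct lipid dye in the PD-1 vesicles, adding Fab 20 minutes before mixing. Score the fraction of mixed pairs with enriched contacts, keeping PD-L1/PD-L1 pairs separate. PD-L1 signal on the PD-1 vesicles' free rims reveals transfer.
3. Mix washed PD-L1 vesicles with dye-marked, protein-free nickel vesicles. Bright contacts between them point to His-tag bridging, while uniformly acquired fluorescence shows transfer.
4. If the cause matters, compare your current PD-L1 with a fresh monomer fraction from size exclusion and with mostly unlabeled protein, each at normal and fourfold lower loading. Rescue by purification implicates aggregates. If less label helps, try a more hydrophilic dye at about one per protein. Check that the construct isn't an Fc fusion, which would carry two tags.

For transfer, wash out free protein, image promptly and consider a His10 tag. If transfer or tag bridging persists, couple PD-L1 through a single cysteine to maleimide lipid, leaving those vesicles nickel-free. Self-binding alone is no reason to discard the batch.

Meanwhile, rescore your existing images using only pairs with one bright and one dark rim, if you can see the dark partners. You may already have a nearly complete block.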